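When is a dead mutant really dead? TRC40 carries membrane proteins in a greasy groove. Adding negative charges dislodges its usual passengers, yet some Golgi proteins stay, possibly attracted by the charge. Anyone treating the mutant as inert would conclude that they bind elsewhere. The general error is to assume that whatever survives a disabling change must have another source.

**Exercise**

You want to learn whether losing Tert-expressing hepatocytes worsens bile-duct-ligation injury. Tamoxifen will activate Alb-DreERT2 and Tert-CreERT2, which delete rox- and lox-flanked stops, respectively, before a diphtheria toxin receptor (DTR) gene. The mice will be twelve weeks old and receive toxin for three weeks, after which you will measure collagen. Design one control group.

**Solution**

Look for a component assumed to be inactive, since its remaining effects will be credited to something else. Here, the gene behind one stop corresponds to the altered groove. Dre leaves hepatocytes throughout the liver in that state, and slight read-through could expose many to toxin. Against Dre-negative controls, the resulting scar would be blamed on losing Tert-expressing cells.

The match is one of reasoning only. TRC40 is probed with a second, oppositely charged mutant, whereas this problem depends on cell numbers and repeated dosing, which the control must reproduce.

The broad driver can permit toxin-induced fibrosis without the second driver in CCl4 injury, so suspect it after ligation too. Use ligated littermates carrying Alb-DreERT2 and DTR but no Tert-CreERT2, on identical tamoxifen and toxin schedules. Beforehand, treat unligated mice of this genotype with tamoxifen, followed by three weeks of toxin or vehicle. A harmful leak should appear as increased ALT, cell death or collagen with toxin.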